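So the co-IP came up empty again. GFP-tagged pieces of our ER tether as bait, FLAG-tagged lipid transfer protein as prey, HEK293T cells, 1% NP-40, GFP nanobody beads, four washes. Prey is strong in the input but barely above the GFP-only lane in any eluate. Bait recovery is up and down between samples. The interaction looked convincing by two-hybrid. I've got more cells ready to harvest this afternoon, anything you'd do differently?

Yes, I'd crosslink half of today's cells before lysis. My best bet is a weak or membrane-dependent interaction that falls apart during extraction and four washes, which would fit a good two-hybrid result.

- Rinse the cells twice in PBS and add 1 mM DSP, freshly dissolved in dry DMSO and diluted into PBS, for 30 minutes at room temperature. Quench with 20 to 50 mM Tris, pH 7.5, for 15 minutes, then lyse as usual. Crosslink the GFP-only control too, since background will rise.
- Lyse the other half in a small volume, about 300 to 500 µl per 10 cm dish, with 0.3% NP-40, 100 to 150 mM NaCl, and protease and phosphatase inhibitors. Bind for an hour at 4 °C and give three quick, cold washes in 0.1% detergent. For pieces containing a membrane anchor, use 1% digitonin, with 0.1% in the washes.
- Elute both at 70 °C for 10 minutes in SDS sample buffer with 100 mM DTT, which cleaves the DSP, and load half the eluate beside 1% input.

The uneven bait also needs fixing, because a lane with little bait isn't a real negative. Blot for GFP in the input, lysis pellet and unbound fraction. Weak input with nothing in the pellet means poor expression, bait in the pellet means poor extraction, and free GFP means cleavage. Plenty of unbound bait suggests too few beads. If all those look fine, suspect bead loss, and dispense 20 to 25 µl of well-mixed slurry with a cut tip or go magnetic.

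Include full-length tether and a known partner if you have them transfected, and snap-freeze spare pellets.

If prey appears only with DSP, the interaction is probably labile, and a binding-site mutant would establish specificity. If both arms are empty despite good bait recovery, I'd stop repeating the co-IP. Instead, target the exact two-hybrid fragment to mitochondria and look for prey recruitment in intact cells.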